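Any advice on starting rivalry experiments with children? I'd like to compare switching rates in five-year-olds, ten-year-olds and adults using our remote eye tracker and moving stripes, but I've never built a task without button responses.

I'd use optokinetic nystagmus: show stripes drifting in opposite directions to the two eyes, and the slow eye movements will follow whichever is seen. Get this working in adults with simultaneous button presses, then pilot on a few five-year-olds.

Red and cyan glasses are an easy start, provided you match luminance, check leakage and confirm that the tracker works through them. Polarized glasses avoid colour imbalance if you have a suitable display. Try gratings about 8 degrees wide, at 0.5 to 1 cycle per degree, drifting at 5 degrees per second inside a shared frame. Leave out the fixation point, which suppresses nystagmus.

Screen acuity and stereo vision, use an animated five-point calibration, and aim for six to eight 30-second trials, with stickers between them. A booster seat and forehead rest help.

To score switches, remove blinks and saccades, smooth horizontal velocity, and count reversals lasting at least 300 to 500 ms. Divide by usable tracking time, and record ambiguous periods separately.

Above all, include trials where both eyes see the same stripes reversing at known times, at slow and fast rates. Younger children give noisier recordings, which can masquerade as an age difference, and these trials reveal missed and false switches at each age. Even equally good tracking can shrink a real age difference, because false switches inflate slow rates while misses lower fast ones. To correct each group's rate, subtract its false switches per minute and divide by the fraction of real reversals detected, reporting raw rates too. If tracking proves too poor, have all groups say or point which way the stripes are going, and score it from video.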